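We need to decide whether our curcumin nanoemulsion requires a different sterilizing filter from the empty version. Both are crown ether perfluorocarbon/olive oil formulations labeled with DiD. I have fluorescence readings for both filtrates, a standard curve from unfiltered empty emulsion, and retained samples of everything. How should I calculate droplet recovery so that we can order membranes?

Read each filtrate against its own unfiltered stock, then calculate recovery as relative concentration × collected volume/starting volume. Expect curcumin to dim DiD despite their distant spectra, because they share a crowded oil layer. Your empty-emulsion curve could therefore make a good filter look retentive. Check by reading resuspended, otherwise identical stocks at equal dilution and gain, and calculating (loaded − blank)/(empty − blank). For future batches, try the near homologue DiR, which curcumin barely affects. Evidence is scant, so confirm that its ratio is 1 within batch variation.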